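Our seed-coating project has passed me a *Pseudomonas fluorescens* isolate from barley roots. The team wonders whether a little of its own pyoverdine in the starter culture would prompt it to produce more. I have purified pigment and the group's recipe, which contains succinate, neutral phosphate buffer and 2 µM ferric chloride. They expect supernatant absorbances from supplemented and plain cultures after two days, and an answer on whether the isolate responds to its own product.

A quick run could label pyoverdine an inhibitor even if it is an inducer. With this ferric recipe, the plain cultures will probably be iron-limited and full of pigment. The supplement would deliver iron and could lower production relative to them.

I need a quiet baseline, and changing the salt can provide it. Fresh ferrous sulfate at the same 2 µM can repress synthesis for two days in shaken medium. I should not dismiss it because Fe(II) oxidizes, or assume it needs a chelator.

1. I will make iron-free, phosphate-buffered medium with 4 g/L succinic acid at pH 7 in acid-washed glassware.
2. I will give replicate flasks 0, 1, 4 or 10 µM pyoverdine before any iron, so binding can precede precipitation.
3. I will dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, pass it through a 0.2 µm filter, and promptly add 2 mL per liter. A parallel series gets ferric chloride.
4. After inoculating lightly, I will shake the flasks for two days at room temperature.
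5. I will read supernatants at 400 nm in a 1 cm cuvette. Net synthesis in µM is absorbance divided by 0.019, less the dose.

These conditions rest on a single *P. putida* strain, so my first check is that the plain ferrous cultures grow with hardly any pigment. If they do not, I will titrate iron to the lowest level that represses production.

The 1 µM dose can bind only half of the 2 µM iron. If 1 µM iron alone still represses, induction at that dose argues against simple sequestration. If possible, I will also control for iron delivery with a foreign pyoverdine shown to feed a mutant lacking this isolate's own receptor. An unusable one would induce through starvation.

A positive result would fit receptor-mediated feedback, without proving it or showing that the iron stayed ferrous.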